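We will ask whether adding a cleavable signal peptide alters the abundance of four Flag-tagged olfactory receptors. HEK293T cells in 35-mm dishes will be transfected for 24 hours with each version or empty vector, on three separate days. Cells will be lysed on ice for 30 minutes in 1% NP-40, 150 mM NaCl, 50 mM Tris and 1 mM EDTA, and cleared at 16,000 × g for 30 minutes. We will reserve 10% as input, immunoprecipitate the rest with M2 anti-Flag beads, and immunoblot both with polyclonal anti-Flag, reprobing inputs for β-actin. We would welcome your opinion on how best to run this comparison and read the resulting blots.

The design is suitable as planned. Use the input Flag signal, normalised to β-actin, as the main measure of abundance, and use the immunoprecipitates to confirm band identity and reveal weakly expressed receptors.

Incomplete capture by the beads could mislead if it differed between constructs or if the beads saturated. However, both versions carry the same epitope, M2 recognises it with or without preceding residues, and the input is taken before the beads are added. Anything the beads miss is therefore still represented in the input, and a capture bias large enough to matter would appear as disagreement between the two blots. If a receptor is visible only after immunoprecipitation, treat that comparison as semiquantitative.

Run each receptor's two versions side by side with equal protein loads and the empty-vector control. Warm samples gently in SDS buffer, since boiling aggregates these receptors, and use unsaturated exposures. Expect monomers at roughly 30–40 kDa, often with glycosylated forms and oligomers above. Quantify all the receptor-specific signal, using the empty-vector lanes to exclude background and antibody chains. After signal peptide cleavage, the two versions should migrate almost identically.

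Calculate a with-peptide to without-peptide ratio for each receptor on each day, and show all three values. A consistent increase in the inputs, mirrored in the immunoprecipitates, means that the peptide raises the steady-state amount of detergent-soluble receptor.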